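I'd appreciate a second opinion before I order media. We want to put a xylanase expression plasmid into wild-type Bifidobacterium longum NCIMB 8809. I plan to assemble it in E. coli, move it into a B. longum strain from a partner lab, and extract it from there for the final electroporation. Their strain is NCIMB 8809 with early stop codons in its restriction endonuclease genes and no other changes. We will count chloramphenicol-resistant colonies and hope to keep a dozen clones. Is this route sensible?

Yes, keep that route. Passage through another Bifidobacterium can backfire when the donor comes from a different strain than the recipient, even within a species. Your partner's strain comes from your recipient and retains its methyltransferase and specificity genes. In wild-type NCIMB 8809, plasmid from such a derivative gives roughly 100 to 1,000 times as many transformants as unmethylated DNA, or more, so you need no comparison of donors.

Grow the wild type anaerobically at 37°C in MRS with cysteine, 0.2 M sucrose and 0.2 M NaCl until the OD600 reaches 0.3–0.4. Chill the culture, wash it twice in cold 10% glycerol and concentrate it 75-fold. Add 250 ng of the donor's plasmid to 100 µL of cells and leave them on ice for 15 minutes.

Pulse for 5 ms in a 1 mm cuvette. Tune the voltage, since the nominal 1.5 kV/cm is unusually low and may mean 1.5 kV. Recover the cells anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, plate on 10 µg/mL chloramphenicol and pick your dozen clones.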